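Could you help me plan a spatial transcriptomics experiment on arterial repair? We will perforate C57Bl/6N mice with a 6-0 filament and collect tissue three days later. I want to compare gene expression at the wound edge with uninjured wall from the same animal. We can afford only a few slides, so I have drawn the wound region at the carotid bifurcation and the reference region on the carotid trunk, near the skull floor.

Locate each wound before assigning regions, because your labels could be reversed. In this strain, the filament usually appears to pierce the proximal intracranial carotid, where you put your reference. It probably fails to follow the sharp bend there.

1. Check this in freshly euthanized mice, since the supporting evidence is thin. Push your filament about 2 mm beyond resistance and leave it there. Remove the calvarium, gently raise the brain and note where the filament emerges.
2. At harvest, divide the artery at the inner opening of the carotid canal while you can see it. Take the full length, with short pieces of the middle and anterior cerebral arteries, because sites differ among animals.
3. Cut serial sections from the canal end and stain some to find a breach flanked by intact vessel. If none appears, or it reaches the cut edge, inspect the stump left in the bone.
4. Spend your expensive slides on sections adjacent to the confirmed breach. Choose reference wall only afterward, for example from the matching level on the opposite side.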